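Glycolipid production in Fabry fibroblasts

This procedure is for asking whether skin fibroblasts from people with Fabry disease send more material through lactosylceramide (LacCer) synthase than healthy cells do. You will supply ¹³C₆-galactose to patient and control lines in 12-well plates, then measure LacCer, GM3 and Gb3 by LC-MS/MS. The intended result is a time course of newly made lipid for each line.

The customary design strips glucose from the medium and looks for a shift of one tracer mass. Here that shift misses over two thirds of labeled LacCer and GM3, which appear mainly at M+12 even when glucose is plentiful. Removing glucose may also reduce the labeling it was meant to improve.

1. Seed 100,000 cells per well, including several healthy lines, because normal synthesis rates vary.
2. A day later, change to fresh 25 mM glucose DMEM containing 2.5 mM tracer. This gives usable labeling without risking a glucose cut.
3. Harvest every line at 7, 22, 30 and 38 hours, so that comparisons are matched in time. Extract the equivalent of 30–50 µg of protein.
4. Acquire M+6 and M+12 for all three lipids, plus M+18 for Gb3, which has a third hexose. Each labeled hexose raises a singly charged precursor by 6.02. Take most care here, because a transition left out cannot be recovered from the data.
5. Sum every labeled form of LacCer, GM3 and Gb3, because the latter two consume LacCer. Judge each patient's total against the range of the controls.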